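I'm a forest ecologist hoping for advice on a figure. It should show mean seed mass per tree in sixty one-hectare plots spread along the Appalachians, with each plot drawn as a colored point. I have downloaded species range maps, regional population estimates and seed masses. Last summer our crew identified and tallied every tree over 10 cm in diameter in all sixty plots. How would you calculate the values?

Most people would first reach for the abundance-weighted mean, and for your plots they would be right. I would hesitate if the abundances were regional populations divided by range areas. Such figures can make a locally rare species look dominant, and an unweighted species average is then often safer. Your crew tallied the trees at every point you will display, so that source of error is absent.

Take the logarithm of each species' seed mass, t, since acorns and birch seeds differ by orders of magnitude. Within each plot, multiply t by that species' tree count, n, add the products, and divide by the number of trees to get Σnt/Σn. Back-transform it if you want the legend to show geometric mean seed mass.

Check that the commonest species all have seed masses. Where a value is missing, omit that species from both sums and report the fraction of trees covered. Label the figure as describing trees over 10 cm in these plots. The downloaded ranges and regional estimates are not needed.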